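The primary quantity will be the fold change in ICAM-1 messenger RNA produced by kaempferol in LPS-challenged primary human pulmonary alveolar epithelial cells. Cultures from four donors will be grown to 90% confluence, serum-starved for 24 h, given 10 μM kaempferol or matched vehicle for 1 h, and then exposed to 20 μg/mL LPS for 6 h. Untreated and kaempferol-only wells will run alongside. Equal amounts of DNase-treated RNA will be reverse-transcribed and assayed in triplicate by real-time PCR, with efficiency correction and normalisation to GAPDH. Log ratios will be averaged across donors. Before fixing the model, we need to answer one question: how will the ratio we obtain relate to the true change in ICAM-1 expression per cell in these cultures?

What I actually measure is ICAM-1 relative to GAPDH, so I need GAPDH per cell to be similar in LPS wells with and without kaempferol. Could it drift? Its message is fairly long-lived, with a half-life of roughly eight hours or more, against seven hours of treatment. Even halving its transcription would lower it by only about a quarter, and I expect much less from 10 μM kaempferol. A 10% drift would turn a true ratio of 0.50 into about 0.55. Starvation and LPS are shared, so their effects largely cancel.

I also wonder whether kaempferol could injure starved cells, since there is little albumin to bind it. However, flavonol toxicity generally takes several tens of micromolar over a day or more, well beyond this exposure. Losing a few cells would remove both transcripts together, and equal RNA input compensates for lower yield. Only widespread injury would distort the comparison, and that should show in the morphology and RNA yield of the kaempferol-only or combined wells.

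I therefore expect the ratio to track the true fold change in average ICAM-1 mRNA per cell at six hours, within roughly 10–20%. I would fix the model as planned, treating the mean log ratio as an approximately unbiased estimate.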